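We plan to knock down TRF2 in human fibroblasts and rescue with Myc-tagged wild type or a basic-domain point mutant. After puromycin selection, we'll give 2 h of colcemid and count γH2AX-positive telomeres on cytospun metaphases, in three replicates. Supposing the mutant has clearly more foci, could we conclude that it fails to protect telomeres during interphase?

Not yet. You would be dating the damage by a delay while altering a protein on which that delay depends. If a normally slow process starts early, its products get credited to whatever came before it.

Foci at 2 h count as inherited only because mitotic deprotection usually takes about four hours of arrest. A single TRF2 substitution can apparently shorten that wait, so you could report an interphase defect in a mutant that has none.

Score interphase directly, using about 45 untreated nuclei per line in each replicate. Confirm that knockdown alone raises their foci and that wild type suppresses them. Then calculate mutant minus wild type separately for nuclei and spreads. An excess in nuclei means that the metaphase foci may be at least partly inherited. Normal nuclei with raised 2 h counts indicate accelerated mitotic deprotection.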